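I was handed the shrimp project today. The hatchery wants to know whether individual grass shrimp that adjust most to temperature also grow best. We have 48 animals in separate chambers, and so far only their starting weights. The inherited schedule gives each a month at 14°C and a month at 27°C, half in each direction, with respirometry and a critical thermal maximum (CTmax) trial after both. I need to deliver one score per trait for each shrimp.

My scores will only be comparable if the first month has worn off by the end of the second. In killifish, warm acclimation and testing can leave CTmax about a degree high and metabolism low after four cold weeks, while earlier cold shows no clear effect on warm values. If shrimp behave similarly, half of mine would get shrunken CTmax scores and inflated metabolic ones. Averaging directions would still leave half that bias.

I can't assume they do. The evidence is from one fish species, time effects aren't excluded, and the remedies are untested. Still, comparing individuals is the job, so I'll propose cold first for everyone, then four weeks warm, with constant-temperature controls for time and retesting. Respirometry will always precede CTmax.

If the hatchery wants both directions, I'll do the following.

1. I'll stretch the warm-to-cold leg to six to eight weeks, checking for a plateau in spares with matching histories and sampling different ones each time.
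2. I'll minimize warm CTmax trials before cold readings. Some warm starters will skip theirs, to separate hardening from slow acclimation.
3. I'll fit `trait ~ temperature * order + log(mass) + sex + (1 | shrimp)`, with metabolism logged and tank effects where replicated. Period would duplicate the interaction, and individual slopes would need replicate measurements.
4. I'll get confidence intervals for the order gap at 14°C and at 27°C separately. A gap only at 14°C would send me to first-period data for the mean response.
5. I'll relate scores to growth within each order and see whether the answers agree.

Under either schedule, my scores are warm minus cold for CTmax and log2(warm/cold) for mass-corrected metabolism. I also need to check the variance at each temperature and model them separately if unequal. If cold values spread more, my scores mostly reflect the very reading I trust least.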